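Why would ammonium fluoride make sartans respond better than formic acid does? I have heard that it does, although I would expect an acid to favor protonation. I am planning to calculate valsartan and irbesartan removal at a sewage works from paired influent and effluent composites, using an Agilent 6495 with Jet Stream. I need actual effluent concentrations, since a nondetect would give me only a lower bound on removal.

The reason has not been established. Ammonium might assist ionization, fluoride might, or simply leaving out formic acid might be what helps.

The effect itself is clear on at least one instrument of your model and source: most sartans yield about ten times the [M+H]+ response with 1 mM ammonium fluoride as with 0.1% formic acid. Phenoxy herbicides and perfluorinated acids change far less in negative mode, but both their structures and their polarity differ, so that contrast cannot identify the cause.

Start with fluoride and check it in effluent, where sensitivity matters most. Spike an extract at 5–10 ng/mL and run triplicate 2 µL injections under each additive, flushing between them. Use wide acquisition windows and identical column, gradient and source conditions. Examine area and signal-to-noise for the weaker transitions.

Calculate percent removal as 100 × (1 − effluent/influent), using concentrations corrected with labeled surrogates. Keep fluoride for the campaign if it improves signal-to-noise for your hardest effluent target, and use formic acid if it does not.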